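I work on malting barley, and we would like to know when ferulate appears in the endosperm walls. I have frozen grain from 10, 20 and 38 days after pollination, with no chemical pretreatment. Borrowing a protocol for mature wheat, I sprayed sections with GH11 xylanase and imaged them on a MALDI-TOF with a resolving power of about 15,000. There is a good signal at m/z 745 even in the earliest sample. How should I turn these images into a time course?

First find out whether that early peak is really ferulate. In young wheat, heavy acetylation produces fragments at 743 and 875 whose M+2 isotopes cover the feruloylated ions at 745 and 877. You would need a resolving power around 70,000 to tell them apart. Barley may behave similarly, but that needs checking, so inspect each age for those parents and for peaks repeating every 42 Da. If the ladders are absent throughout, keep your digest.

Otherwise, cut new sections at all three ages and combine the xylanase with an acetylxylan esterase, such as CE6, that you have shown to spare a feruloylated standard. Do not use base, which releases ferulate. Desalt both enzymes into water, spray at 0.3 µL/mm² with about 5 U/mL xylanase, and allow three hours at 40 °C in water-saturated air. Increase the esterase until day 10 loses its ladders.

You want 745 and 877 to remain after 743 and 875 vanish. Then plot feruloylated over nonferuloylated signal as a relative time course, since raw response can vary greatly with tissue age.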